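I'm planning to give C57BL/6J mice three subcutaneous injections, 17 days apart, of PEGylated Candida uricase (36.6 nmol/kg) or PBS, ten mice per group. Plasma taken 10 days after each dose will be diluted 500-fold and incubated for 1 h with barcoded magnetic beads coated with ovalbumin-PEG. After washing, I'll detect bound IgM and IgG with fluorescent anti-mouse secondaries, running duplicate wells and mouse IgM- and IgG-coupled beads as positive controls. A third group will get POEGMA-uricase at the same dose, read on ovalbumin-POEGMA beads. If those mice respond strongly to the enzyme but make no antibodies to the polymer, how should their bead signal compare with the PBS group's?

The beads report only antibodies that stay bound to their coating after washing. Your POEGMA-uricase mice will have plenty of antibody against uricase, but the beads carry ovalbumin and POEGMA, with no enzyme. Putting the polymer on a different carrier is what separates the two responses.

Could the anti-uricase antibodies recognize the ovalbumin instead? That would require the proteins to share surface epitopes closely enough for binding to survive washing. Candida uricase is a yeast enzyme and ovalbumin is a chicken serpin, with unrelated sequences and folds, so there is no reason to expect meaningful cross-reactivity. The mice have never been immunized with ovalbumin, and the 500-fold dilution further reduces weak, incidental binding. Natural polyreactive IgM and nonspecific sticking of the secondaries will give some background, but the PBS mice share both. Even a strong response to one protein is unlikely to raise total immunoglobulin enough to shift that background much.

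Your IgM- and IgG-coupled beads should be bright regardless, confirming that the secondaries work. Any anti-PEG response in the PEG-uricase group would appear on the ovalbumin-PEG beads, typically with IgM early and more IgG after boosting.

The POEGMA-uricase group should therefore read at background, essentially the same as PBS plasma on the same ovalbumin-POEGMA beads, for both IgM and IgG at all three bleeds.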